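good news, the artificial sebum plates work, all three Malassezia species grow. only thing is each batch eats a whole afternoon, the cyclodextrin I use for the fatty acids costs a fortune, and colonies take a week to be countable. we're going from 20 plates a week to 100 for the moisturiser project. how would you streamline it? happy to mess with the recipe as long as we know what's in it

I'd drop the cyclodextrin and make one big batch of sebum premix, so that each pour needs only a single lipid addition. Plates just need the fatty acids evenly dispersed until the agar sets, which a cheap emulsifier should manage.

Weigh out a couple of months' worth of lipids, fatty acids included, and melt them together at about 70°C, adding squalene and the unsaturated components last. Freeze single-batch portions at -20°C in nearly full glass vials, protected from light.

For 100 plates, autoclave 2.5 litres of base agar and hold it at 55 to 60°C. Melt a portion of premix, blend it into hot sterile Tween 60 solution to give about 0.5% Tween in the final medium, and add it to the agar. Keep your current lipid concentrations, stir while pouring, and incubate an uninoculated plate to check sterility. Pour a fortnight's supply at once and store it bagged in the dark at 4°C.

Tween is itself a fatty acid source, so stick to one lot. If you're asking whether moisturiser ingredients feed Malassezia, try 1% Tergitol NP-40 (not Nonidet P-40) instead, as it has no ester-linked fatty acid to release. In liquid medium, M. furfur and M. pachydermatis grow on fatty acids in Tergitol but not in Brij 58, so don't swap one for the other. Agar and other species may differ, so check it with and without sebum. Should neither Tween nor Tergitol suit your fussiest species, keep the cyclodextrin, titrate it down and price bulk technical grade.

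The week may be harder to shorten, especially for M. restricta or M. globosa. Use fresh, actively growing inoculum, incubate at 32 to 34°C in a humid box, and try counting magnified photographs on day four or five, checking against day seven. Spotting 10 microlitre drops also fits a dilution series on one plate, so you may need far fewer than 100.

Before switching, compare old and new plates using the same suspensions of all three species, looking at both counts and colony size. If recovery falls, halve the free fatty acids first, since cyclodextrin may have been buffering their toxicity.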